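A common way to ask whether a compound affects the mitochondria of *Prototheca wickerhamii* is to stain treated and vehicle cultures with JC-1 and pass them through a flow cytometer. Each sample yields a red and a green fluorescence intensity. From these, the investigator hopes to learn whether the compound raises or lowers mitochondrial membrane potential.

A higher red/green ratio normally means hyperpolarization, but in this species the depolarizing agent CCCP can also raise it. Evidence for this is limited, so stain a CCCP control alongside your samples. Divide its background-corrected ratio by the vehicle ratio. A value clearly below 1 provisionally supports the usual reading, which a second probe with its own uncoupler control should confirm. Otherwise, or without CCCP, a rise indicates at most a possible mitochondrial perturbation of unknown direction. Do not invert the scale, since the dye may not be tracking potential.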